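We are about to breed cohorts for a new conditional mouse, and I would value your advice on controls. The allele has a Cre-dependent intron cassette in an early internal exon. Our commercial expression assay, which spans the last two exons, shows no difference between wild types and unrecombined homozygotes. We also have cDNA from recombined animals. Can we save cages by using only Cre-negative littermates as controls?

First measure the junction between the host exon's portion after the cassette and the next native exon. The cassette's donor can bypass that portion, producing defective RNA that your commercial assay still detects. When an allele is affected, the bypass can be partial without Cre and essentially complete with it. Some groups find normal splicing and others do not, and no general rate is known, so let your samples decide.

1. Run both assays in all three groups and calculate 100 × 2^(−ΔΔCt), with wild type as the calibrator. If the new junction reads lower before Cre, your littermates may already be partly impaired, and you need wild types as well.
2. Confirm by RT-PCR from the preceding exon into several downstream exons. Look for products shortened by that portion's length, and sequence even the minor bands.
3. Check that this length is not a multiple of three and that the new join brings an early stop. Otherwise, choose another insertion site, because functional protein could persist.
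4. Test recombined tissue for protein loss if you have an antibody.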